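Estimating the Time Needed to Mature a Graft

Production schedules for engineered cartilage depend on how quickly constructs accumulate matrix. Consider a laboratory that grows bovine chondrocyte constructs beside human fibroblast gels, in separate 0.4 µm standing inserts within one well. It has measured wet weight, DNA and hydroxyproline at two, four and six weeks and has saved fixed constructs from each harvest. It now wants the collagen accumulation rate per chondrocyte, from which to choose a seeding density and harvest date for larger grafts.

The usual calculation divides collagen gain by elapsed time and average cell number, but it assumes that every cell and all the collagen belong to the construct. Fibroblasts can enter a neighboring insert by about the third week and deposit matrix there. Both numerator and denominator may therefore be wrong.

Establish origin before fitting a rate. Stain sections from every harvest for a human-specific nuclear marker, paying particular attention to the surface. Use fibroblast gel as the positive control and unexposed cartilage as the negative. Because handling can strip a surface layer, image future constructs before lifting them, and stain the well floor and both membrane faces for nuclei.

Report the fraction of wells with human cells in the recipient insert, and calculate the rate with and without them. Base the schedule on verified wells, since subtracting human DNA does not remove fibroblast collagen. If origin cannot be established, the rate cannot be assigned to chondrocytes.

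Such crossover rests on qualitative evidence, and findings vary among laboratories. Test for it in each system.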